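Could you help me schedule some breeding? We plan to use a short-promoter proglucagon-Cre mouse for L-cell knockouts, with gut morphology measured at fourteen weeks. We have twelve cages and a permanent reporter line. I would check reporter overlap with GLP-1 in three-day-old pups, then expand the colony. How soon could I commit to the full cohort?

Your date depends on an early snapshot vouching for a label months later. A marker that looks exclusive in one survey can include additional cells at another stage or site. Fly embryologists meet this with Eagle, which marks four neural stem cells per half-segment on the classical list, but also an easily misidentified fifth in the thorax. Your pups could give you a similarly incomplete list, leaving you with an expensive cohort whose phenotype you wrongly assign to L cells.

The BAC version of this driver recombines in hormone-negative villus mesenchyme, where labelling is still sparse around day 10. How it arises is unresolved, but those cells seem able to cause a knockout phenotype. Your shorter promoter may or may not do the same. Schedule the decision after a few reporter mice reach fourteen weeks. Stain their gut, including proximal duodenum, for GLP-1, vimentin and α-smooth muscle actin, and budget time to score the lamina propria in many villi. If it is labelled, test your gene's expression and recombination in separated stroma before expanding.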